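A native gel is meant to tell you how many strands a folded, guanine-rich DNA contains, with larger assemblies running more slowly. But certain loop arrangements slow a single strand so much that it travels with the multistranded forms and is counted among them.

Likewise, an anion-exchange column should reveal whether an enzyme has lengthened a sugar chain. When neutral and charged units are added alternately, their effects can cancel, and short products emerge with the starting material. In both cases, a shared position conceals a different molecule.

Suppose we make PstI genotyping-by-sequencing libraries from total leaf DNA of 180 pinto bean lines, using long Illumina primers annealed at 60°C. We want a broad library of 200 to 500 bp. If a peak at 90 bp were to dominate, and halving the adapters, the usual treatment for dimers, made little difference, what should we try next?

Ask what the diagnosis rests on. We have only migration, which lumps together whatever moves alike. Dimer is our ready label, as multimer and starting material were theirs, and trusting it would send us through more fruitless titrations. In common bean, this peak is probably amplified from mitochondrial DNA, apparently because the primers anneal partially to it. And unlike those other hidden molecules, it competes with what we want during PCR, so we must prevent it as well as identify it.

Go back to the leaf. Release organelle DNA with buffered 0.5% Triton X-100, collect nuclei at 200 g for 10 minutes, and extract that pellet. Amplify for about 24 cycles, alternating 20 seconds at 95°C with 20 seconds at 72°C. Judge success before gel selection, which would hide the peak whatever its source.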